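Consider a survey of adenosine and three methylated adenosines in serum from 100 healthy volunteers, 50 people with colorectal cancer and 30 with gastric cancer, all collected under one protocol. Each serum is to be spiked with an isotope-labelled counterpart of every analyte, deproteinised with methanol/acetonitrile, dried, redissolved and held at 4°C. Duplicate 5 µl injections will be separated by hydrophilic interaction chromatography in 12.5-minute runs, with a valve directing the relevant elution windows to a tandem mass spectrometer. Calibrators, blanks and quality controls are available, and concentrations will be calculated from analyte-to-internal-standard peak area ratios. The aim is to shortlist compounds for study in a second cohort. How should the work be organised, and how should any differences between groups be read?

Prepare and inject the samples in randomised batches, each containing all three groups, with calibrators, blanks and a pooled quality control about every ten injections. Average each person's duplicates and compare groups, allowing for multiple comparisons. With acceptable quality controls, read clear differences as real serum differences in this cohort, and shortlist compounds by effect size and confidence interval.

The 360 sample injections need 75 hours before standards are added, long enough for sensitivity and retention to drift. To create a false group difference, though, drift would have to alter the analyte-to-standard ratio and coincide with group membership. Each labelled standard elutes with its analyte and shares any change in sensitivity, so the ratio is preserved, while mixed run order spreads any remainder across the groups. A retention shift large enough to clip a valve window would be evident in the labelled peaks. Drift is therefore not a credible explanation for a clear difference, and compounds showing one should go forward to the second cohort.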